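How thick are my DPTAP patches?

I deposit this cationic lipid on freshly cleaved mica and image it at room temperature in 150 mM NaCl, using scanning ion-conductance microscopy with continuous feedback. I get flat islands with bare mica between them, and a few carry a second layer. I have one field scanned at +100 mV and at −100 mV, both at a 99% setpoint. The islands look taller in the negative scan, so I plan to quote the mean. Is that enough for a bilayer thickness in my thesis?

Best answer: Skip the mean and measure from the top of your first layer to the top of your second.

Each apparent height is h(V) = t + d(σ_lipid, V) − d(σ_mica, V), where t is thickness, σ is effective charge density and d is the pipette's standoff. Standoff peaks near zero charge and falls unevenly for either sign, even in your salt. Reversing the bias roughly mirrors that curve, so strongly charged mica still looks too low after averaging, and your islands could gain several nanometres. Between identically charged layers, the standoffs cancel.

For height above the mica itself, use atomic force microscopy (AFM) at about 100 pN, or do this:

1. Confirm that you waited 2–5 minutes after switching bias, and rescan if you did not.
2. Level, align and subtract the images. The histogram peak separation gives Δh = h(−100) − h(+100). Steps between stacked layers should disappear.
3. Calculate σ_lipid − σ_mica ≈ 5.8 Δh, in mC/m² with Δh in nm. This holds for your salt and settings, with inner radii of 10–50 nm.
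4. Simulate axisymmetric Poisson–Nernst–Planck approach curves across ±50 mC/m² to obtain d(σ, V), meshing finer than the Debye length near surfaces. Use your own pipette geometry, because standoff scales with radius. A typical wall charge is −25 mC/m².
5. Record repeated approach curves over bare mica at both biases in quick succession. Match their standoff difference to the simulation to find σ_mica, then add the contrast from step 3 to get σ_lipid.
6. Calculate t = h(V) − d(σ_lipid, V) + d(σ_mica, V), and report both raw heights with it.

Treat this as an estimate, good to about a nanometre at best. Check it against your stacked steps or AFM, since agreement between the corrected polarities is largely built in.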